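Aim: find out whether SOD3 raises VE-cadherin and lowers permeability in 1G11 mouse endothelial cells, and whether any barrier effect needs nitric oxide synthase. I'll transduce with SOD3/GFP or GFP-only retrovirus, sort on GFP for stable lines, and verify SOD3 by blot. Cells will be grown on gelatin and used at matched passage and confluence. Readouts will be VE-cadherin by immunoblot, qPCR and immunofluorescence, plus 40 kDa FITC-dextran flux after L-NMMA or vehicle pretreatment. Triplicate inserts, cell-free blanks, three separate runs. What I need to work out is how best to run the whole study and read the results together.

I'm asking what separates these lines besides SOD3. Both undergo infection, GFP expression and sorting, so those effects should largely cancel. Could I accidentally select an unusually tight clone? That would require a few founders to dominate, whereas a bulk sort of thousands of cells averages over integration sites and starting phenotypes. With early passages, I consider it unlikely. Using only 1G11 limits generalisation but doesn't undermine the comparison.

Then I wonder whether L-NMMA acts equally in both lines. It may change basal permeability, but treating the GFP controls measures that. It also competes with arginine, so a low dose in rich medium could give a false negative. I'd use roughly 1 mM, keep it present during flux, and confirm that nitric oxide production falls in both lines.

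I'd go ahead with the design, using sorted pools and running both lines with vehicle and L-NMMA together in every experiment. I'd confirm intact monolayers, sample dextran while accumulation is linear, and calculate permeability corrected for gelatin-coated blanks. Parallel cultures would supply RNA, protein and VE-cadherin staining in a far-red channel, clear of GFP.

Higher VE-cadherin protein, more continuous junctions and lower flux would show that SOD3 strengthens this barrier. Higher mRNA would suggest increased expression, while unchanged mRNA would point towards stabilisation or redistribution. For synthase dependence, I'd test the line-by-inhibitor interaction across runs. If L-NMMA shrinks the SOD3 advantage, synthase activity contributes, and if the advantage persists despite verified inhibition, it is largely independent. Showing that VE-cadherin itself causes the tightening would need a further perturbation.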